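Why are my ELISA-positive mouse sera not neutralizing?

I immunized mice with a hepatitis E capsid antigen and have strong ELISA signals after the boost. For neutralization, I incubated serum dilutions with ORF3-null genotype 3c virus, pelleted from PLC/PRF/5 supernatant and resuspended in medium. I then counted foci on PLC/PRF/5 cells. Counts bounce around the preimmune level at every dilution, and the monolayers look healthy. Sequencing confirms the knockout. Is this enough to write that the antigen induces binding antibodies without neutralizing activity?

That conclusion would blame your antigen when the antibodies probably never reached the capsid. ORF3 normally drives envelopment, but PLC/PRF/5 cells release quasi-enveloped virus without it, in nearly normal amounts. Sequencing cannot show that the capsid is exposed, and pelleting leaves the membrane on. Sera capable of neutralizing at a thousandfold dilution can look blank against such a stock.

Repeat the assay with the preparation you would use for wild type.

1. Split some clarified supernatant. To one portion, add 10% (w/v) aqueous sodium deoxycholate at 50 µL per 450 µL, making 1%. Mock-treat the other.
2. Keep both at 37°C for 2 hours.
3. Transfer them to 50 kDa polyethersulfone ultrafiltration units and centrifuge at about 3,300 × g for 10 minutes. Your virus is in the retentate.
4. Expose readout cells to virus-free medium that has had the same detergent treatment and spin. Any toxicity means you need buffer exchanges.
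5. Measure focus-forming units again and use them to match doses. Equal RNA inputs need not be equally infectious.
6. Try an established positive serum and a negative serum on both portions. If the positive gives a dose response only with treated virus, you have identified shielding. If infection remains scattered across its dilutions, suspect residual membrane.
7. Verify removal by quantifying viral RNA across 10–60% iodixanol gradients, run at 255,000 × g and 4°C for 4 hours. The mock peak should lie near 1.17 g/mL and the treated peak near 1.24, although the shift matters more than the exact values.
8. Retest your mice with fourfold dilutions, initially using about 100 focus-forming units and 1 hour at 37°C. The titer is the reciprocal dilution giving 50% neutralization.

This behavior has not been established across strains, so let your own controls decide. You can drop the detergent only if untreated virus is already dense and just as easily neutralized. In your write-up, specify that the titers are against stripped virus and leave protection against enveloped virus as an open question.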